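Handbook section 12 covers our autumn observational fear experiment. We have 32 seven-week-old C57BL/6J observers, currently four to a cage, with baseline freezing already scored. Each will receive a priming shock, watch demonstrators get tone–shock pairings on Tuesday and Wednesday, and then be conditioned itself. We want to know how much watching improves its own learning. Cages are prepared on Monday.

1. On Monday, move each group intact into a clean cage. Although brief isolation is used to raise social motivation, starting it just 24 hours before observation weakens these observers' later fear acquisition.
2. On Tuesday, return observers to the same cagemates overnight. The limited evidence does not distinguish isolation before sessions from isolation between them, so avoid both.
3. On Wednesday, hold each observer alone for only about 15 minutes between observation and conditioning. The procedure needs no longer separation, and prolonged isolation could shrink the improvement you are measuring.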